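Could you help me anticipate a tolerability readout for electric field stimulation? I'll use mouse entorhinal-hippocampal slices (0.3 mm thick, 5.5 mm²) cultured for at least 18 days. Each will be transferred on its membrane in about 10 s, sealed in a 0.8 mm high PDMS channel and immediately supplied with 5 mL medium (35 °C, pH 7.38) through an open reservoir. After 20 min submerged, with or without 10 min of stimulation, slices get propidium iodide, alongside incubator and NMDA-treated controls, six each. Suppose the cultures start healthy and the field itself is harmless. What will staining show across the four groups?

The main thing to weigh is whether the chamber itself injures the tissue. Your slices normally sit at an air interface, and submerging them in a narrow, unperfused channel lengthens the oxygen diffusion path. The 5 mL reservoir helps less than its volume suggests, since little oxygen will diffuse along the channel in 20 minutes. Oxygen in the slice core may well fall, and if that killed cells, both chamber groups would stain, especially in CA1.

However, killing cells that quickly generally takes severe energy failure, as when oxygen and glucose are both deliberately removed. Your slices receive air-exposed, glucose-containing medium immediately, PDMS is highly permeable to oxygen, and after 18 days the tissue has usually flattened well below its cut thickness. Glycolysis and the remaining oxygen supply should carry it through 20 minutes at 35 °C. Temporary synaptic depression is plausible, but propidium iodide requires loss of membrane integrity, which is a much higher threshold.

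Handling is the other possible source of injury. Ten seconds is too short for meaningful drying, moving the slice on its membrane avoids touching it, and the channel leaves roughly 0.5 mm or more of headroom. Unless a wall catches the tissue during sealing, compression should be negligible, and such an accident would give a local stained edge in an individual slice.

I would expect incubator controls, unstimulated chamber slices and stimulated slices all to show similarly low staining, with a few scattered positive nuclei. The NMDA group should be much brighter, particularly in the neuronal layers and CA1, given the usual time for excitotoxic death to develop. That pattern would support the conclusion that neither the chamber procedure nor the stimulation causes detectable cell death at the time you stain.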